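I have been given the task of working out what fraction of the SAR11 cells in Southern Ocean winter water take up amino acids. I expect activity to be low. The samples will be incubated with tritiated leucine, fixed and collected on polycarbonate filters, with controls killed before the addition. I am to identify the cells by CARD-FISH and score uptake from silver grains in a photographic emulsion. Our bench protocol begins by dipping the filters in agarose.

Slow polar cells, an amino acid label and agarose together remind me of a problem in BONCAT. There, HPG is detected by a click reaction, and standard azide reveals about half as many active Southern Ocean cells as picolyl azide with copper protectant. Embedding before that reaction also doubles background in aged seawater. For such work I would click bare filters with the full picolyl mixture and transfer the cells to gelatine.

My label is tritium, though, and its decay exposes the emulsion directly. Nothing gets clicked at any stage. Embedding first is therefore right, and I need it to hold the cells through the enzyme treatment and washes. My sequence will be the usual one.

1. I'll dip the live and killed filters in 0.1% low-melting-point agarose and dry them.
2. I'll permeabilise the cells with lysozyme, inactivate their own peroxidases and cut the filters into wedges.
3. I'll hybridise with the peroxidase-labelled SAR11 probes, running a negative control probe on a separate wedge.
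4. After washing, I'll develop the fluorescent tyramide signal, wash again and let the wedges dry.
5. In the darkroom, I'll lay them cell-side down on slides coated with photographic emulsion and store them cold in a light-tight box with desiccant. Spare slides developed at intervals will tell me when the share of labelled cells levels off.
6. I'll develop and fix the emulsion, peel away the filters and counterstain with DAPI.
7. I'll locate probe-positive cells by fluorescence and look for their silver grains in transmitted light, using the killed controls to judge chance associations.

For each replicate, I'll divide the number of SAR11 cells with grains by all the SAR11 cells counted. The bench protocol stays as written, starting with the agarose dip.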